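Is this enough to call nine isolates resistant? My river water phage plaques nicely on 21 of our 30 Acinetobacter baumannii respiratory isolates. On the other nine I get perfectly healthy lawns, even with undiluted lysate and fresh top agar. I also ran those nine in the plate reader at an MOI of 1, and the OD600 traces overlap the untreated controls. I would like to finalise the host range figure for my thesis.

Not yet, because both tests can miss the same host. A. baumannii can support a phage in broth without showing plaques or losing turbidity. For some phages this may affect a sizeable minority of lawn negatives, though the evidence is thin, so measure it for yours.

The key is to grow the phage with each of the nine, then **count it on one of your 21 plaquing isolates**.

Inoculate 6 ml LB with 60 µl overnight culture and about 10^4 PFU/ml phage, in triplicate. Shake at 37°C for three days, moving 60 µl into fresh broth daily. Titrate filtered samples from the end of each day. Treat three controls identically: a good host, phage without cells, and cells without phage, which reveals prophages and inhibitors.

Leftover inoculum finishes near 1 PFU/ml, invisible in a 5 µl spot. If counts stay well above carryover and the controls behave, plot "replicates in liquid" beside the lawn result. If the phage is lost but flourishes on the good host, plot "no infection detected". Should only one flask rise, or the rise come late, restart from your original lysate to check for mutants.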